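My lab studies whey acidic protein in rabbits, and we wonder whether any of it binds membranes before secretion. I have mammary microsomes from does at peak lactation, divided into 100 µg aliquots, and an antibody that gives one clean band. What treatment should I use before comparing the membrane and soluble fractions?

The usual first choice is carbonate at pH 11.2, but casein-filled vesicles can retain soluble cargo afterwards, even through flotation. Instead, break up the casein micelles as you permeabilise.

Bring one aliquot to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes at 4°C, spin at 110,000 g for one hour, wash, and float the membranes. This recipe has only qualitative support from rats, so validate it: calnexin should float, with essentially all luminal protein disulfide isomerase in the supernatant.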